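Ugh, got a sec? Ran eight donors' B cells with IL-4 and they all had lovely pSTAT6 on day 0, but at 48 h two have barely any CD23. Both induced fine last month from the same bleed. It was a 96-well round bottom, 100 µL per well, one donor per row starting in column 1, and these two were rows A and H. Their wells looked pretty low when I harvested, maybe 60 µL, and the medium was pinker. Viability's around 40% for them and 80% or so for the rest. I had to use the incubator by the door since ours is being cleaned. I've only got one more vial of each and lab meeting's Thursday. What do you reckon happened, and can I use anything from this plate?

Evaporation is my bet. Rows A and H are on the plate edge, and a frequently opened incubator loses humidity. Dropping from 100 to 60 µL concentrates the salts about 1.7-fold, enough to kill B cells and stall the survivors, and pinker medium suggests it went alkaline too. With good pSTAT6 and last month's results, the donors themselves are very likely fine.

You can use the day 0 pSTAT6 for all eight, and CD23 for the other six if their wells held volume. Check column 1 carefully, since it's also an edge, and dried unstimulated controls there would distort your fold changes. Exclude A and H at 48 h as a technical failure, because even their live cells were stressed, and apply the same volume and viability criteria to every well.

For the repeat, I'd do this:

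1. Use your own incubator if it's back. Otherwise, fill the water pan, check the CO2 and put the plate at the back.
2. Keep cells in the inner 60 wells at 200 µL, with the same cell number and IL-4 concentration, and fill the perimeter with sterile PBS.
3. Count and check viability after thawing, then plate unstimulated and IL-4 wells side by side, including one of the six good donors to link the runs.
4. Read CD23 on live CD19+ cells at 48 h. If cells allow, add a separate 24 h plate as insurance, since induction should already be visible.

If those two still fail in full wells with good viability while the linking donor responds, it's worth running an IL-4 titration on a fresh bleed.

I wouldn't risk the last vials just to make Thursday. Six donors plus two explained exclusions is a perfectly good lab meeting slide. Meanwhile, leave a plate with 100 µL of medium per well in the door incubator for 48 h and compare edge and centre volumes, which tests the explanation without costing any cells.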